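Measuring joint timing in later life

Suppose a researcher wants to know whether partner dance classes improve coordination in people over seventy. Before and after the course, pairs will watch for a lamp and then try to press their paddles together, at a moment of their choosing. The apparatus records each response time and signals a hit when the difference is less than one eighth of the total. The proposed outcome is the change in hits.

Hits can increase while presses get no closer. Partners responding at around one second are allowed 250 ms, whereas at two seconds they are allowed 500 ms. Adult couples also often win just by reacting as quickly as they can. Findings vary between laboratories, and older players may behave differently, so begin with a pilot and plot response times and raw gaps.

Where racing is widespread and often rewarded, try a smooth speed penalty. Convert each time t below 1.6 seconds to A = (exp(t) − 1)/2.5, leaving A = t for the rest. Count a hit when the raw gap is below (A1 + A2)/8. Explain that quick responses make the game harder, without disclosing the formula or breakpoint.

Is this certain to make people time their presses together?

No. It narrows fast margins, but it has not been shown to reduce racing or improve coordination, and its use with men in dual fMRI may not transfer. Slow responses also keep their generous allowance. Pilot any revised game again, and judge the classes on gaps and response times together.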